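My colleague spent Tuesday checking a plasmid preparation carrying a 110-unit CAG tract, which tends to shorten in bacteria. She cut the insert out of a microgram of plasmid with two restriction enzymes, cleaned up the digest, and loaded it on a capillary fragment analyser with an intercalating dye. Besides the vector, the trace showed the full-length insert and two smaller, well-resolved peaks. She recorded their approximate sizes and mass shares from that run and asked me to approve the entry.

I approved it. Minor peaks in a long repeat trace need confirmation in independent reactions when they come from PCR of a broad mixture of lengths, because a few successfully copied templates may then shape the profile. Her sample went from digestion to the capillary without amplification, so each peak is the direct signal of a vast number of molecules. Provided that the digest was complete, the ladder ran properly and the signal was within range, one run is adequate for this routine description of the preparation.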